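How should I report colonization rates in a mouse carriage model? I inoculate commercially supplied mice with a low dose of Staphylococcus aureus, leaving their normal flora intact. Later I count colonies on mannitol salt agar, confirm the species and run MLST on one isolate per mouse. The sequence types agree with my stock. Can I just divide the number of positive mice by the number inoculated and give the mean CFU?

**Best answer:** You first need to show that you recovered your own strain. Commercial mice can carry S. aureus of the same sequence type as an inoculum, including ST8, and MLST reads only seven conserved genes. Residents may also keep your strain out. Every mouse could then be positive although none carries what you gave it.

The essential additions are baseline screening and finer typing.

1. Take nonlethal nasal and fecal cultures from each shipment before inoculation, and store any isolates. A supplier's clean history does not clear new animals.
2. Remove cages containing carriers, or house and analyze them separately. Keep sham-inoculated mice from that shipment in their own cages to reveal carriage that screening missed.
3. Sequence the spa repeat region from several colonies per mouse, your stock and any residents. A different type indicates another strain. A match is supportive, but needs whole-genome comparison or a validated strain-specific marker if residents share it or you have no baseline. That applies to your current mice if they were never screened.
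4. Decide how many colonies to pick. With n random colonies, you miss a strain at frequency f with probability (1 − f)^n. One colony misses a 20% minority 80% of the time, whereas fourteen miss it under 5% of the time. Selective plating finds rarer cells if you verify that residents cannot grow.
5. Check that shams stay negative and that the assay distinguishes stock from residents. Mismatches grouped by cage or shipment suggest prior carriage.
6. Report the proportion with confirmed inoculum, and estimate burden as total CFU times the matching fraction. Failure in carriers does not show that the dose fails in noncarriers.

The evidence for shared types is incidental, and these safeguards are reasoned rather than validated, so let your own screens show the local risk. Meanwhile, describe your result as carriage of that sequence type with its origin unconfirmed.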